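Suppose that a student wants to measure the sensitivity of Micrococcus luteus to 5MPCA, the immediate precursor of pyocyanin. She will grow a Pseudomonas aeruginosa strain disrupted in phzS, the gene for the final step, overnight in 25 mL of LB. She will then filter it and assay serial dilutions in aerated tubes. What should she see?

The dose here is inferred from a pathway diagram. Diagrams give the order of reactions, but cannot show whether anything accumulates when one fails. This mutant's supernatant can lack appreciable 5MPCA, although the explanation is unsettled and not all laboratories agree. She may therefore see no effect and wrongly declare Micrococcus insensitive, or see killing by unrelated products.

She should first look for the compound by LC-MS, at m/z 239.0815, since red colour is only a rough guide. A source that can succeed where the mutant fails is E. coli K-12 carrying phzA-G, phzM and phzS frameshifted at nucleotide 998. It is grown overnight at 30 °C, with plasmid selection if the target tolerates the antibiotic. After confirming production and testing dithiothreitol alone, she should raise activity with 5 mM fresh dithiothreitol, treating control filtrates identically.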